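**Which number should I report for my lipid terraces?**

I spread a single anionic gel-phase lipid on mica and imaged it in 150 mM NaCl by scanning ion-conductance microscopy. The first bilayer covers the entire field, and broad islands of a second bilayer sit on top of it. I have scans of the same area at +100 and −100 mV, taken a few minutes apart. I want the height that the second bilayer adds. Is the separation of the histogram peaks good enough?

**Best answer:** A hasty analysis might see "charged lipid on mica", apply a lipid-versus-mica correction, and shift a height that was already right. Your peak separation is the number to report.

Such corrections matter when the top and bottom of a step differ in charge. The apparent height is h = t + d_top − d_bottom, where t is the true step and d is the pipette's standoff. Because standoff peaks near zero charge and falls for either sign, a bilayer measured against bare mica can be off by nanometres, even after averaging polarities.

In your images, however, the first bilayer covers the field. The pipette sees the same lipid on both sides of every edge, so the standoffs cancel and h = t. Proceed as usual:

1. Level each scan by fitting a plane to the lower bilayer, with the islands masked.
2. Exclude debris and a margin around island edges, where the pipette's width rounds the profile.
3. Make a height histogram of the remaining pixels and fit the two peaks.
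4. Subtract the lower peak position from the upper one, separately for each bias.
5. Align the scans and subtract one from the other as a routine check. The islands should disappear into the noise, apart from thin outlines caused by imperfect alignment.
6. Average the two step heights as repeat measurements.
7. Repeat for several fields, preferably on separate preparations, and give the mean and standard deviation across them. Neighbouring pixels are not independent replicates.

State the salt concentration, biases and setpoint, and describe the result as the step from the first bilayer to the second. It includes the thin water layer between them, which is part of the added height you asked for. You do not need a standoff simulation or the charge density of the mica.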